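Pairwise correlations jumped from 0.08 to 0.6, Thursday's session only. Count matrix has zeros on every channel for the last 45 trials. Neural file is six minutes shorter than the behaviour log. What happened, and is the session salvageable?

The neural recording almost certainly stopped six minutes early, and your pipeline filled the remaining 45 trials with zeros. All channels dropping to zero together inflates their correlations.

The session should be salvageable. Drop those trials and any that straddle the end of the file, confirm that sync pulses match the behaviour log up to the cutoff, and recompute from the counts, including any z-scoring. Correlations should return to about 0.08. If they don't, look for earlier gaps or artefacts just before the stop. Check that each condition still has enough trials.

Look for a second file too, in case acquisition restarted, and check the log for a full disk or crash. Then make the pipeline mark trials outside the recording as NaN.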